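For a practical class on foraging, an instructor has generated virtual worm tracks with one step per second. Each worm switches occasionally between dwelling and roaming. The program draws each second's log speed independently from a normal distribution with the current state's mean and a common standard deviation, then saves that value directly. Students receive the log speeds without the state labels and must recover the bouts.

In filmed animals, outlying frames can force false switches under Gaussian emissions, which calls for Student's t. Here, however, every value comes directly from a normal draw.

Thus x = μₖ + σε in state k, with ε standard normal, giving

P(x|k) ∝ exp[−(x−μₖ)²/(2σ²)].

Dividing the two densities gives the log evidence for state 2:

(μ₂−μ₁)[x−(μ₁+μ₂)/2]/σ².

This grows without limit as x increases, and rightly so, because the tails really are Gaussian. Fit an ordinary Gaussian hidden Markov model, estimate the means, common variance and transitions by Baum-Welch, and decode the bouts with Viterbi.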